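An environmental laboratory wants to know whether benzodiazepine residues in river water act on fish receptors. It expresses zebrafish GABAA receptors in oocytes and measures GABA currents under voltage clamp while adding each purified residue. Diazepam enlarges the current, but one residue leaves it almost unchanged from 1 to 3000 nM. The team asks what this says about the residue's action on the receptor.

Start with how the current comes about. Suppose a compound multiplies it by P through the classical benzodiazepine site and by H through an inhibitory site elsewhere. In a simple model with independent effects, the measured ratio is:

A = I(GABA + compound) / I(GABA) = P × H

An inert compound gives A = 1. So does one with P = 3/2 and H = 2/3. Repeating the measurement cannot separate them, so we need a second equation.

Flumazenil blocks the classical site, setting P to 1. Including it in the denominator removes any effect of its own:

B = I(GABA + flumazenil + compound) / I(GABA + flumazenil) = H

It follows that the apparently inactive residue needs a full curve in flumazenil, where hidden inhibition appears as B below 1.

Record 1–3000 nM with and without 3 µM flumazenil, using GABA near EC10 and pre-applying both drugs. Confirm that flumazenil abolishes diazepam potentiation. Rundown also lowers the ratios, so correct each against time-matched controls, and use fresh oocytes if washout is poor. Collect at least four independent experiments. Accept inhibition when it is concentration-dependent and its plateau's confidence interval excludes 1.

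Flat A with falling B is consistent with opposing actions, which are especially worth suspecting with a 4′ halogen on the pendant phenyl ring. Similar falls in both mean inhibition independent of the classical site. Rising A with B at 1 means classical-site potentiation. If both rise, add more flumazenil to distinguish competition from action elsewhere. If both are flat, report no detectable modulation under these conditions, then test silent binding by diazepam competition. Used alone, that test could mistake H for antagonism.

Cancellation remains an inference, with thin evidence from one subtype that may not extend to fish. The model offers a check: receptors lacking a functional benzodiazepine site should show inhibition without flumazenil.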